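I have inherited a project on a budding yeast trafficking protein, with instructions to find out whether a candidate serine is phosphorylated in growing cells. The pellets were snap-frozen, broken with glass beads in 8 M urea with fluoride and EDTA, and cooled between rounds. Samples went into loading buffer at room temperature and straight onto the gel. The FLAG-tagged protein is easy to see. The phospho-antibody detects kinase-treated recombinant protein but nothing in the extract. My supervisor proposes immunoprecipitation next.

My first question is whether I would be concentrating material that has already lost its signal. That can happen when cells are heated in SDS, which sometimes leaves total protein visible and a phospho-epitope undetectable despite inhibitors. In that case I would compare the extract with an unheated bead lysate first. But these cells were already broken with beads in urea, and nothing was heated. There is no hot extraction to investigate. Low abundance of the phosphorylated form is a reasonable explanation, so I will go ahead with enrichment.

1. I will grow the tagged strain, an untagged control, and a tagged serine-to-alanine mutant, provided it is viable. I will harvest them cold and freeze them immediately.
2. I will lyse them as before, using fresh urea, then clear the extracts and save 50 µg of each as input.
3. I will dilute a few milligrams of each extract at least tenfold into cold Triton buffer with phosphatase and protease inhibitors, because concentrated urea would denature the capture antibody.
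4. I will rotate the samples with anti-FLAG resin for two hours at 4°C, save the unbound fractions, wash three times, and elute with FLAG peptide.
5. I will run input, unbound material, and eluate beside phosphorylated and unphosphorylated recombinant protein, then probe for the site and for total protein. The total blot will tell me whether I actually enriched anything.
6. I will accept a band only if it has the right size and is missing from the untagged strain, the mutant, and excess unphosphorylated protein. Phosphatase treatment of washed material will provide another check.

If the eluate is blank too, I will check recovery through the procedure with phosphorylated recombinant protein and consider other growth conditions. My report would then say that phosphorylation was not detected under these conditions.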